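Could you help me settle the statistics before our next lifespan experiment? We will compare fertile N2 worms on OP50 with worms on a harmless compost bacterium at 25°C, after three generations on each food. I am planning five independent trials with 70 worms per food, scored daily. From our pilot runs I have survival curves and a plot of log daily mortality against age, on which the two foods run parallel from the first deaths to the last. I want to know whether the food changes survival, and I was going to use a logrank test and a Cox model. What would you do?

I would keep your plan. Diet comparisons at 25°C cause trouble when the food mainly changes deaths in young adults and the difference later fades or reverses. Late deaths then dilute the logrank statistic, and an early-weighted Wilcoxon test is the better choice. Your pilot mortality lines, however, stay parallel on a log scale. That means the ratio of death rates is roughly constant with age, which is where logrank works best.

1. Record logrank as the primary test now, and run both foods together in every trial.
2. Enter lost worms as censored on the last day you saw them alive.
3. With R's survival package, run `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 0)`.
4. Fit `coxph` with the same formula and report the hazard ratio with its confidence interval. One ratio is a fair summary when it holds at all ages.
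5. Show the Kaplan-Meier curves, the age at 75% mortality and the difference in mean lifespan with its interval, so readers can see the effect in days.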